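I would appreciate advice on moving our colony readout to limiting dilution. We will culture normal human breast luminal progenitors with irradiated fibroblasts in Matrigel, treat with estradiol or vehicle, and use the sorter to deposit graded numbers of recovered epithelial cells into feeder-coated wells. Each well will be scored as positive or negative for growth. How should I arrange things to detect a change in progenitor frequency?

Your sensitivity depends most on what goes into the Matrigel. Fibroblasts there enrich progenitors by themselves and can compress a twofold estradiol difference to little more than a tenth, which limiting dilution will struggle to resolve.

Keep feeders in the scoring wells only. Put 50,000 progenitors on each 50 µL gel, enough for them to last unaided. Establish for a week in phenol red-free medium with pituitary extract. Remove the extract for a week of vehicle, 10 nM estradiol, 500 nM fulvestrant, or the combination.

For the input and each arm, fit the fraction of negative wells to exp(−f × n), where n is cells deposited and f is frequency. Compare f within donors.

Verify receptor activity through PGR, GREB1, H19 and ESR1 together after 24 hours, and perhaps after seven treatment days. PGR typically climbs, though static PGR and TFF1 are insufficient grounds for dropping a sample.

Data are limited and laboratories do not all agree, so first check that your vehicle cultures survive and retain their starting frequency.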